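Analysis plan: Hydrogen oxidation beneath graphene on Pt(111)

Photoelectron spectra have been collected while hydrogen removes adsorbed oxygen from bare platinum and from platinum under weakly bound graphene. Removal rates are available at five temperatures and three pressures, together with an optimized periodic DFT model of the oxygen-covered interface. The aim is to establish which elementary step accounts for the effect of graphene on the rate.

The graphene's alignment during reaction is unknown and could alter single barriers by many tenths of an electronvolt. Any one treatment would conceal that uncertainty, while freezing the sheet would also prevent lifting. We will therefore calculate two limiting cases.

1. Both series will start from the optimized interface, with adsorbates and upper platinum layers free. Series A will relax all carbon coordinates and record sliding. Series B will retain each carbon's initial x and y while z relaxes.
2. Nudged elastic band paths will cover hydrogen entry through the film, surface reactions and water escape, each at its relevant coverage. Because intact graphene is essentially impermeable, passage will be modeled at openings. Bare platinum will provide the reference.
3. Each series will supply its own kinetic model, using k = (k_BT/h) exp(−ΔG‡/k_BT) with site area and pressure factors. Energies will never be mixed.
4. Forward and reverse constants will be scaled together to identify controlling steps.

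We will compare rates and apparent activation energies with experiment, accept conclusions common to both series, and present disagreements as ranges.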